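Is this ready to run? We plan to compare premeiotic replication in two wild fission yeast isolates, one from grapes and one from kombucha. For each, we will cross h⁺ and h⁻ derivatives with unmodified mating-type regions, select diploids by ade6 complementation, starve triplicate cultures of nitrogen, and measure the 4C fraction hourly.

You are comparing population averages while selecting for only part of what the cells need in order to respond. Any unselected variation in that ability can then pass for a difference in the process itself.

In the laboratory background, ade6 diploids include cells that express one mating type or that mate, probably because mat1 keeps switching. I would suspect the same in your isolates. The one with more single-type cells should look worse at replicating, while the one that mates more could look better.

Before the full run, inspect starved cells for mating and use map3 and mam1 reporters to see whether each expresses both types. If the cultures are mixed, make mat1-P and mat1-M parents in each background, both with the nonswitching H1Δ17 deletion and each linked to a different antibiotic marker. Select for both, then repeat the check, which should show mostly double-positive, unmated cells.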